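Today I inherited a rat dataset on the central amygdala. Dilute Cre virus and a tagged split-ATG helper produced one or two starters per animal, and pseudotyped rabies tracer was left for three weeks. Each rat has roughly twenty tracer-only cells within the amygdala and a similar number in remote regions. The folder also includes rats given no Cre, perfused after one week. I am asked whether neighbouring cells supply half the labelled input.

The controls were perfused two weeks too early. Even split-ATG helpers leak TVA, admitting tracer into tag-negative neighbours, and this labelling accumulates, potentially explaining much of my twenty cells. I need several otherwise identical no-Cre rats surviving three weeks. Once I confirm that their remote regions are clean, I will subtract their mean count from local counts only, then divide mean corrected local by mean remote counts. I will repeat this per rat using the highest control count, and claim half only if the ratio still reaches one.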